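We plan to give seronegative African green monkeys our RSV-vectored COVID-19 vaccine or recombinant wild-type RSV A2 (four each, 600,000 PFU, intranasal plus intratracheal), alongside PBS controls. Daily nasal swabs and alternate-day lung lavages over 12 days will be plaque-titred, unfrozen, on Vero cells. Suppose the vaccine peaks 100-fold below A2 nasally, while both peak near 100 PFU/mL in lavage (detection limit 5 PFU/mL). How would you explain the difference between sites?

Equal lavage titres could suggest that the vaccine is attenuated only in the nose, but that reading requires the comparator to have grown properly in the lung. Wild-type RSV delivered intratracheally to seronegative African green monkeys would be expected to reach roughly 1,000 to 100,000 PFU/mL in lavage. A peak of 100 is unusually low, and only 20-fold above the detection limit, so a 100-fold reduction could not even be measured.

The recombinant A2 may therefore itself be restricted in the lung. A cloned virus can differ from biological isolates through its sequence or passage history while still growing well nasally. A shortfall of 10- to 100-fold would conceal substantial vaccine attenuation, and that is about the size of the gap here.

Poor lung delivery or recovery could also flatten the comparison. Lavage dilutes lining fluid considerably, and early titres may include residual inoculum. However, the expected range already reflects lavage dilution, unfrozen samples avoid freeze-thaw losses, and alternate-day sampling is unlikely to miss a multi-day peak by so much.

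The likeliest explanation is that the vaccine is attenuated nasally, while an underperforming comparator leaves its relative lung attenuation unresolved. The data would show low vaccine shedding in lavage, but neither wild-type lung fitness nor a true difference in attenuation between sites. The recombinant stock should be sequenced, back-titred and compared with biologically derived A2 in cotton rat lungs, ideally before the monkey study. Including a comparator with established lung growth, and checking lavage recovery and time courses, would make the lung comparison interpretable.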